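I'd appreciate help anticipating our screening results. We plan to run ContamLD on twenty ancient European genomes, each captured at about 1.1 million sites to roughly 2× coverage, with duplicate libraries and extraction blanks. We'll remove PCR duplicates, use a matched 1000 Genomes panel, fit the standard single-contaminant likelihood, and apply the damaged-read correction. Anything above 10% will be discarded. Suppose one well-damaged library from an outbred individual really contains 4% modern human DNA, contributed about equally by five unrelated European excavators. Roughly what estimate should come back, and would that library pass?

The likelihood assumes one contaminant, whereas you have five. That matters when both reads at a pair of linked SNPs are contaminant reads, because they will usually come from different people and lack the correlation the model expects.

At 4% contamination, however, those pairs make up only 0.04 × 0.04, or 0.16%, of the total. Pairs with one endogenous and one contaminant read make up about 7.7%, nearly fifty times as many, and carry almost all the signal. They behave the same whether the foreign read comes from one European or any of five. The mismatch should therefore add at most roughly a tenth of a percentage point.

The damage correction is also appropriate, because the excavators' DNA should be largely undamaged and your library has plenty of damaged endogenous reads to set the baseline. Expect an estimate of about 4%, with sampling uncertainty of roughly a percentage point at 2× coverage. The library should pass your 10% cutoff comfortably.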